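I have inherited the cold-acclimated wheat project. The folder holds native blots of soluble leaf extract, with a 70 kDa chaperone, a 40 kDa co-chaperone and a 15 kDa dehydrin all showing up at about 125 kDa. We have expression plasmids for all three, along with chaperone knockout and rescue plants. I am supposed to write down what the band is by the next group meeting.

The sum is tempting, but dehydrins are largely disordered. A complex containing this one might run well above 125 kDa, while an oligomer of the dehydrin might land at 125 with no partner. I would see the same three signals. There is no correction factor for disorder, so I need to measure where each candidate runs.

1. I will list the three free proteins, their self-oligomers, the three pairs and the trio.
2. I will purify each protein and run serial dilutions on native and SDS gels. Several native rungs that become one SDS band would point to self-association.
3. Most of my effort goes into building the pairs and the trio, confirming what each contains, and loading them cold beside leaf extract. Commercial markers cannot tell me how these shapes travel. If I later move to membrane-bound partners, I must also match detergent and lipid or spike the standards into the extract.
4. I will probe full lanes with all three antibodies, discount candidates whose standards run elsewhere, and line up any leaf ladder with the purified one. A cropped blot could hide the real trio higher up.
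5. I will compare the knockout and rescue plants. If the dehydrin stays at 125 without the chaperone, that signal probably does not represent their complex. I also need expression levels, since excess protein can create oligomers.
6. I will immunoprecipitate the chaperone across those plants and ask which band is present whenever the dehydrin comes down with it.

Evidence for this behavior is mixed across labs, and my dehydrin may do neither thing, which the standards will reveal. Even a matching position leaves room for unknown partners. At the meeting I will show proteins touching only where position and binding agree, with the others drawn apart and any inferences marked.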